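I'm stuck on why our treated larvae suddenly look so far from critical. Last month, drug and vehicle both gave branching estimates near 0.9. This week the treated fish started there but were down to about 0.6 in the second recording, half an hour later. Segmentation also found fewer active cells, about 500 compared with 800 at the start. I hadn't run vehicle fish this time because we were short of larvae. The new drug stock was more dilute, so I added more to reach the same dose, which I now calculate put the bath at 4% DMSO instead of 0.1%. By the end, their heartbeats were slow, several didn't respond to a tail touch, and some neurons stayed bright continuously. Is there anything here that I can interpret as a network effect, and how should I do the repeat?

I wouldn't interpret any of this as a network effect of the drug. The likeliest cause is toxicity from 4% DMSO. Slow heartbeats, lost touch responses and persistently bright neurons indicate sick fish with calcium-loaded, possibly dying cells. That alone could lower the estimate, and without matched vehicle fish you cannot separate out a drug contribution.

For the repeat, make a fresh stock at 1,000 times the final dose so the bath returns to 0.1% DMSO. If solubility prevents that, use the lowest workable concentration, preferably no more than 0.5%, and match it exactly in the controls. Interleave drug and vehicle siblings on the same day, aiming for six to eight per group initially. If larvae are scarce, split them between groups and repeat across clutches.

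Record a baseline before dosing, then repeat at the same times in both groups, including 30 minutes. Keep temperature, mounting and illumination constant, and log heart rate, touch response and bright cell counts, with exclusion criteria set beforehand. Track the same cells throughout.

If both groups still decline, reduce the light exposure and check oxygenation and mounting. If only treated fish become unwell, lower the dose. A drop confined to treated fish that remain healthy would be worth pursuing as a network effect.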